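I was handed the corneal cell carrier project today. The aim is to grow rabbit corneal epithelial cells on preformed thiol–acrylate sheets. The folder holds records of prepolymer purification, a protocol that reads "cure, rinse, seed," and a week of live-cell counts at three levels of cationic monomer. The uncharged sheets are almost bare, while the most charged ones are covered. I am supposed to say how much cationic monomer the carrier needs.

Before fitting a curve, I notice that all the purification happened before curing. Any loose polymer or solvent left afterward got only a rinse. If that hinders attachment and strong charge compensates, I could see a tenfold advantage for a monomer we do not need.

So I must clean the finished sheets, especially the uncharged ones. I will dialyze some of each formulation against excess water for several days, with daily changes, then give them an hour in 70% ethanol. I also need rinsed sheets and undialyzed, ethanol-treated sheets, since disinfection might extract something. Everything gets three sterile PBS washes, an hour in medium at 37°C and the same seeding day.

I will compare charged-to-uncharged density ratios on days 3 and 7 and test the charge-by-purification interaction across biological replicates. If the bare sheets fill in and the ratio nears one, charge is dispensable. I should check spreading, stiffness and swelling too. The residue explanation is unproven, and corneal cells may still need adhesive motifs, so I will promise nothing yet.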